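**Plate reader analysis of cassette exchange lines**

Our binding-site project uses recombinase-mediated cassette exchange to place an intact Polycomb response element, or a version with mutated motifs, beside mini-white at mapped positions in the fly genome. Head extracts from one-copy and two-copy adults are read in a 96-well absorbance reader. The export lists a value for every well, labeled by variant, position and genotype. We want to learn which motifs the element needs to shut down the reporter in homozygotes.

1. **Exchange an element-free cassette into every position, in the same orientation as the variants.** Everything else depends on this control. Making mini-white homozygous may double pigment at one position and multiply it many times at another. A variant that doubles may therefore retain considerable pairing-sensitive silencing (PSS). Evidence across reporter designs is sparse, so we measure our own baselines.

2. **Read both zygosities of the empty, intact and mutant lines together.** Match age and sex, since both affect pigment. Use 30 to 50 heads per extract to bring pale samples into range, and prepare independent replicates.

3. **Subtract the blank and flag wells near background.** Small errors in these wells produce large errors in ratios.

4. **Find the repression index for each zygosity.** Divide empty-cassette pigment by test pigment. This distinguishes repression, above 1, from activation, below 1.

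5. **Divide each test line's heterozygote/homozygote ratio by that of the empty cassette at its position.** This PSS score removes the reporter's own response to homozygosity. Propagate the errors of all four inputs. A score near 1 means little or no PSS, and one clearly higher means PSS remains. A variant that tripled against a ninefold control rise would still score 3.

6. **Record all four pigment values and both indices.** A mutation can lower the score by darkening homozygotes or by lightening heterozygotes, and these mean different things.

7. **Compare variants at two or more positions where the intact element shows strong PSS.** Position affects the outcome, so trust motif effects that recur. Exclude random insertions, which have no matching control.

8. **Check test and empty lines in a Polycomb mutant background.** Darkening confined to the test line supports Polycomb dependence. Include two-copy flies, as one-copy flies may stay unchanged.

9. **Limit conclusions to the adult eye reporter.** A motif's role at the native locus needs separate experiments.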